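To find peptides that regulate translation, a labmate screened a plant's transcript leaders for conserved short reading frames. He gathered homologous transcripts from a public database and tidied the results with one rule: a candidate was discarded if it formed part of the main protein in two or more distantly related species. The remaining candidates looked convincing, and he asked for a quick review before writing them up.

Convincing survivors say nothing about what the rule threw away. He should run known regulatory uORFs through it, because it can reject them too. Alternative splicing can leave a real regulator fused to its main ORF in something like a quarter of homologous transcripts, spanning distant lineages.

A better filter uses frequency. Among transcripts matching both reading frames, he should count those whose uORF match lies within the largest ORF, regardless of frame, and divide by the total. At least ten transcripts are needed. Plant candidates scoring 0.3 or more can be set aside, once he has confirmed that known regulators stay below that value in his database release.

Anything slightly lower remains undecided, since protein fragments can score there as well and evidence for regulators in that range is thin. He may exclude widely fused candidates from a cautious catalogue, but should list them for testing. Those with conserved, constrained peptides merit a reporter assay comparing the native leader against a frameshifted uORF with its start and stop preserved.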